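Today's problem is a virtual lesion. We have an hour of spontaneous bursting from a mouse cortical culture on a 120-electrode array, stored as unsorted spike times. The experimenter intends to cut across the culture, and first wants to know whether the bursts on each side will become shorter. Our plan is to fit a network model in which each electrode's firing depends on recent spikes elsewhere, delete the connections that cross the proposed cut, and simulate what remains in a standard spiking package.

A prediction about burst length depends on what stops a burst in the model, and the count distribution appears to be a large part of that. Let us build it accordingly.

First, bin at 10 ms and write the mean count as λ = λmax/(1 + exp(−H))^γ. Here H is a bias plus filtered spikes from other electrodes, minus adaptation. Fit both λmax and γ, since a plain exponential is unlikely to burst properly.

Second, use a negative-binomial likelihood, fixing its shape r near the count that divides quiet from bursting. Start at five times the median electrode's mean count.

Third, replace self-history filters with about five adaptation variables, each following c ← c(1 − dt/τ) + S·dt/τ, where S is the spike count and dt the bin width. Fit timescales τ and gains shared across electrodes.

Fourth, let the intact model run on its own spikes, and check durations, sizes, intervals and recruitment order against the data. Even a model that never bursts can predict the next bin well.

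Fifth, and most important, carry the noise into the package. For each electrode in each bin, independently draw g from Gamma(shape r, scale 1/r), then draw Poisson(gλ).

Why bother? At λ = 1 and r = 0.2, about 70% of bins are empty, against 37% for Poisson. A saturated network gains little from an unusually large count, but several empty bins can bring it down. Use plain Poisson with the same parameters, and you should expect frequent, overlong bursts, which could hide the shortening you are looking for. Refit under Poisson, and you should expect hardly any bursts to measure.

Only now do we delete the crossing connections and compare cut with intact. This account of termination rests on limited, qualitative evidence, so run both samplers to see how much your prediction depends on it.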